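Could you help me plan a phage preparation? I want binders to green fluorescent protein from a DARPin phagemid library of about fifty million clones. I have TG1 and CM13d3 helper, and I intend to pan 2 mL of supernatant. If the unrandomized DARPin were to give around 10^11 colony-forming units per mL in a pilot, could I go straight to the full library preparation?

Put the actual library in that pilot too. Randomized RECK CC4 libraries give titers several logs below their parent when F-positive cells are superinfected with CM13d3. That has not been established for DARPins, but a parent-only pilot could never reveal it.

Grow two small TG1 cultures of the library and two of the parent, and superinfect all four together. Titer the supernatants on TG1, selecting for your phagemid. Multiply the library titer by 2 mL and divide by fifty million to get average copies per clone. A titer of 10^11 per mL would provide 4,000, whereas 10^8 would provide only four.

If the two titers are close and give you hundreds of copies or more, scale up by superinfection. If the library trails by logs, the first thing to try is the CC4 remedy: purify the plasmid pool from helper-free cells and electroporate it into DH5alpha already carrying CM13d3. Adopt that route if it restores the titer and you can reach about 150 million transformants, enough to retain roughly 95% of an evenly represented library.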